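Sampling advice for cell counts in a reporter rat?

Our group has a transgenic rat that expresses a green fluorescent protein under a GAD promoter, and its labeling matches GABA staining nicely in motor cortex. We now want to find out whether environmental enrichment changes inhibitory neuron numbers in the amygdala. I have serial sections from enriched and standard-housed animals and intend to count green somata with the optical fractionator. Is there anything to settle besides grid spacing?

Settle what the green cells are in the nuclei you will count. A reporter can be selective in one region and unreliable in another. One mouse GAD65-EGFP line, for instance, labels mainly interneurons in cortex, yet about a third of its green cells in the basolateral amygdala seem to be principal neurons. That estimate is not firmly established and cannot be applied to your rat, which needs its own validation.

Take amygdala sections from several rats in each housing group and stain for CaMKII alongside GABA. Ideally, confirm with in situ hybridization for Slc17a7 and Gad1. The excitatory marker matters because, without it, a green principal neuron looks like an interneuron that stained poorly. For each nucleus, calculate p = green cells with the excitatory marker / green cells examined.

In the main count, let each sampled cell's markers determine whether it is inhibitory, excitatory or unresolved. Otherwise, a change in labeled excitatory cells could look like a change in interneuron number. Give separate totals, check the excitatory share against p, and test the housing effect with and without unresolved cells.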